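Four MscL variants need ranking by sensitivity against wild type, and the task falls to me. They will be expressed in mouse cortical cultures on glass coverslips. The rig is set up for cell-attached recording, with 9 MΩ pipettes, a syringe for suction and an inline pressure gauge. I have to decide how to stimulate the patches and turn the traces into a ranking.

My gauge reports what I apply, but between that and the thing being ranked lies a deformable structure with a history. If such a structure starts out resistant and eases under successive loads, equal inputs won't deliver equal stimuli. Early values may bunch together regardless of the sensitivities underneath.

For my patches, the resistance probably comes from the cytoskeleton. The most sensitive variant would have the most to lose, since it could appear to open near wild-type pressure and be passed over.

So the ranking has to use full responses. MscL often begins with partial ones, whose thresholds can miss a mutation's effect, and converts only as suction is repeated. I'll pilot ten or so cycles to about 150 mmHg, then lock in the ramp rate, rest interval and maximum count. Sweeps that don't recover to baseline are out. The rest I'll classify with identity and pressure masked, calling small bursts partial and large, smooth, sharply closing currents full. After checking that full thresholds level off across cycles, I'll rank on their per-cell means, listing separately the partial thresholds, cycles to conversion and fraction of patches that never convert.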